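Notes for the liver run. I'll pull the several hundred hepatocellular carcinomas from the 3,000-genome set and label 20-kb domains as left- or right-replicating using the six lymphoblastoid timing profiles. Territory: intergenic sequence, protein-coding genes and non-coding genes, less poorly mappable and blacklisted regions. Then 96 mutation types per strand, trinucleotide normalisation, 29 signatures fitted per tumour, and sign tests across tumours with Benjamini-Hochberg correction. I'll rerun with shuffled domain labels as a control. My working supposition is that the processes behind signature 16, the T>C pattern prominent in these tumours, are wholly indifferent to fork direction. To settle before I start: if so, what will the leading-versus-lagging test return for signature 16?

A hepatocyte spends months or longer between divisions, and a fork crosses any given gene in minutes to hours. For the rest of that time, its active genes are being transcribed. The template strand benefits from transcription-coupled repair, while the displaced strand appears to suffer extra damage at adenines. Signature 16 is strongly marked by this history: in expressed liver genes, A>G changes accumulate on the non-transcribed strand, equivalent to T>C on the transcribed strand. A lesion can thus acquire its strand preference long before a fork arrives.

That preference would cancel if genes were oriented randomly with respect to forks. However, origins often lie near active promoters, and expressed genes tend to be replicated in the direction of their transcription. In such genes, the transcribed strand is also the leading-strand template. The planned territory retains both non-coding and protein-coding genes, with the latter likely to contribute most of the problem.

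The leakage need not be large. As a rough illustration, a 60:40 excess of co-orientation and a 75:25 transcriptional bias give a 55:45 replication split within genes. Intergenic mutations dilute this, and lymphoblastoid labels weaken it, but much of the timing programme is shared between tissues. Across several hundred tumours, a sign test needs only around 60% to lean the same way. Trinucleotide normalisation corrects composition alone, and shuffling destroys the link between gene orientation and fork direction, so that control will look reassuringly null.

The test will therefore probably return a modest but significant asymmetry for signature 16, with T>C in excess on the leading-strand template, even if the process is wholly indifferent to forks. To test the supposition, mask both classes of gene and their flanks, or compare fork directions separately within each transcriptional orientation at matched liver expression. Under true indifference, the asymmetry should then largely disappear.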